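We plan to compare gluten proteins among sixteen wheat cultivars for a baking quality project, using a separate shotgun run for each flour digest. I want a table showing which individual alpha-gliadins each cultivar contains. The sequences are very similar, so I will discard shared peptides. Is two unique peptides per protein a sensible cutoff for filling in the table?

Test it first. In snake venom, a metalloproteinase yields "unique" peptides even when its gene is missing, and gliadins might too. Compare the same peptides' abundance across cultivars, along with coverage of unshared sequence detected in any sample. Thin coverage with trace signal suggests absence, or barely any expression. If you multiplex with tandem mass tags, coverage misleads, so use intensities against same-batch negatives and confirm independently. For your runs, include a cultivar known to lack each target gene, and mark presence only clearly above its signal.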